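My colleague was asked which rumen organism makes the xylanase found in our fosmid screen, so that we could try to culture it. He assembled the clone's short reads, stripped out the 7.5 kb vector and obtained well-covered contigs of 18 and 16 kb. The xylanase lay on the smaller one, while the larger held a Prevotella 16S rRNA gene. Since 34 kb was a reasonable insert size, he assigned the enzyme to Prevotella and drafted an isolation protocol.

The usual practice of extending a marker's taxonomy to the whole clone assumes one continuous insert, which these data have not shown. A fosmid can run vector, first insert, vector, second insert, with each insert from a different organism. The assembler folds the two backbones into one, and stripping the vector discards the evidence. His size argument does not help, since one backbone gives 41.5 kb and two give 49 kb, and lambda packages both.

Before ordering media, he should purify the fosmid from a restreaked colony and obtain long reads. He should assemble the whole circle without trimming the vector, accepting it only if reads traverse every backbone and reach unique sequence at both ends. An enzyme that cuts once per backbone and nowhere else provides confirmation: an ordinary clone gives one fragment, while a double construct gives two that sum to the assembled length.

If the contigs join without intervening vector, his assignment stands. If backbones separate them, the 16S gene says nothing about the xylanase, and he must classify the 16 kb contig from its own genes.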